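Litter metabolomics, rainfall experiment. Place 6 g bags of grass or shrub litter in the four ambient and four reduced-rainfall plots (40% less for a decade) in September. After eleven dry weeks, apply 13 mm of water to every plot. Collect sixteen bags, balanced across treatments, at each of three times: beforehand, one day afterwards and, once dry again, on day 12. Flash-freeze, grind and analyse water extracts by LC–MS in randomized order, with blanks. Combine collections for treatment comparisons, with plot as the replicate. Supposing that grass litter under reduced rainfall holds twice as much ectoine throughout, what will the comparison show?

The comparison will show about twice as much ectoine in grass litter from the reduced-rainfall plots, consistent with greater investment in osmotic protection by the microbial community under long-term drought.

Wetting could change ectoine levels, since cells release or consume compatible solutes when osmotic stress lifts. For pooling to distort the treatment effect, though, the treatments would have to be sampled unevenly across wet and dry states, or the difference between them would have to change with wetting. Neither applies here. Every plot receives the same 13 mm, each collection is balanced, and the twofold difference holds at all three times. If levels fall in both treatments on the wet day and then recover, the pooled ratio is still two.

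Average the three grass collections within each plot on a log scale and compare the four reduced-rainfall plots with the four ambient plots. Shifts shared by a collection cancel in that comparison. Report the fold difference with a confidence interval based on variation among plots, as an effect that persists through wetting and redrying.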